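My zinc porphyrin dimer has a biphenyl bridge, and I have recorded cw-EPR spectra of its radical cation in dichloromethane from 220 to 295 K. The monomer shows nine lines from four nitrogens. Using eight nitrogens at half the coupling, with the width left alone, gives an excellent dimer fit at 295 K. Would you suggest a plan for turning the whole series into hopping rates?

Start with proton ENDOR on frozen monomer and dimer. Your excellent fit may hide two opposing effects: hopping averages unresolved proton couplings, narrowing lines, while its finite speed broadens them. You cannot conclude that protons are unimportant or that 295 K is in the fast limit, and nitrogen-only exchange may fail.

Let the largest ENDOR-derived isotropic couplings exchange with the nitrogens. Using that model without exchange, redetermine the monomer's residual width at every temperature. Hold those widths constant while fitting dimer rates. The cancellation remains an inference, so check how much omitting protons changes your answer.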